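Dear colleague,

Seeing that laboratory E. coli K-12 makes no O-antigen surface sugar, you might take it for an empty workshop in which to attach foreign sugars to proteins. Yet its leftover O-antigen genes can leave most of the protein unmodified, possibly because their enzymes compete for precursors.

Wheat geneticists have a related trouble. They locate markers by seeing which vanish when part of a chromosome is missing. One standard line retains some that it should have lost, perhaps on another chromosome, so they get mapped too near the centromere.

In each case, a trusted stock contributes something unadvertised, and the experiment gets the credit or blame. Now to your proposal.

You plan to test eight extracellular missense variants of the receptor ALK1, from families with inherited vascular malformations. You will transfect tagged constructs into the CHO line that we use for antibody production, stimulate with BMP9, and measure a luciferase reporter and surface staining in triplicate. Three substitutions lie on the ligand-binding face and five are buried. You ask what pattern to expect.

You too are counting on a stock to contribute nothing. Your CHO cells correspond to the bacterial host, and their protein-handling machinery to its leftover enzymes. As with the wheat marker, a positive signal might come from the stock's peculiarity.

Neither comparison gives the direction of error. That comes from limited evidence on the related receptor BMPR2, where the production line HEK293 EBNA can make a defective variant signal and reach the surface normally, possibly by folding it better. I expect severe binding defects to show, but suspect that some buried substitutions could look deceptively healthy.

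To settle that, withhold normal calls based on CHO alone. Repeat every apparent pass in endothelial cells and an unrelated non-production line, keeping constructs, readout and timing identical. Include wild type, empty vector, benign and pathogenic controls, ideally with a mild folding mutant. Accept a variant as functionally normal only when it passes in both.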